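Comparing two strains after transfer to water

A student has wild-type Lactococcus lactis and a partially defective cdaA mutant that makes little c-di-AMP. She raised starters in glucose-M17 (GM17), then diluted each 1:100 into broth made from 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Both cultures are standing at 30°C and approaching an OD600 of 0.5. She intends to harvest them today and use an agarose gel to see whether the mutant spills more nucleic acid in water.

The broth in which these cells are finishing their growth is glucose-yeast extract (GY) with no added NaCl. This matters because a low-c-di-AMP mutant harvested from GM17, heart infusion or salted broth can survive water well enough to resemble the wild type, even after washing. Such cultures would need regrowing before a negative result meant much. Here, GM17 served only for the starters and has been diluted a hundredfold. The student should harvest as planned.

1. When each culture reaches an OD600 of about 0.5, centrifuge 1.5 mL for 3 minutes at 12,000 × g.
2. Wash the pellet in 0.1 M K2HPO4, adjusted to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Spin for 1 minute.
3. Wash again in a tenfold dilution of that buffer, and spin for another minute. Keep both washes.
4. Resuspend the cells in 100 µL of pure water. Within 1 minute, centrifuge for 3 minutes at 17,000 × g.
5. Load 20 µL of each supernatant in neighboring lanes of an agarose gel, and compare the genomic DNA and rRNA bands.

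The gel can be read in the ordinary way, with stronger bands from the mutant indicating greater lysis. If both lanes are empty, examine the saved washes, since cells that burst early will have left their contents there. If those are empty too, try another growth medium before calling the strains equally stable. A later run can include mutant cultures grown in GY with 0.05, 0.1, 0.15 and 0.2 M NaCl as rescue controls, which should give weaker bands.

Report the outcome qualitatively, because the gel establishes no fold difference and does not measure turgor. Experience with this assay covers very few mutants, so confirm the result with independent cultures.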